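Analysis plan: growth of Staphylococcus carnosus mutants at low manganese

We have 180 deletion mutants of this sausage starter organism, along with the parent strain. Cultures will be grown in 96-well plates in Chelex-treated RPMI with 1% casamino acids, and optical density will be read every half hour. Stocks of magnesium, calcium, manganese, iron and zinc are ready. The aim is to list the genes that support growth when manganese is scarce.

The natural first choice is to return every metal except manganese. We will avoid this because just 1 µM iron can rescue a mutant that copes poorly with manganese scarcity, removing it from our list.

**Medium.** The base will receive only 1 mM MgCl₂ and 100 µM CaCl₂. Strains will be precultured overnight in it, then diluted 1:100 into five conditions: base alone, 1 µM manganese, 1 µM iron, 1 µM zinc, and all three together.

**Pilot.** Iron masking is documented for only one gene in another species, so we will check for it using the parent and, if available, a known sensitive mutant.

**Scoring.** Before the plateau, we will calculate R = mutant OD / parent OD from blank-corrected readings in each condition. Candidates must have R below one in the base and closer to one with manganese. Rescue by iron will not disqualify them.

**Confirmation.** Since the base lacks several metals, we will test specificity by removing the manganese importers and asking whether the defect worsens, with the importer-deficient parent as the reference.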